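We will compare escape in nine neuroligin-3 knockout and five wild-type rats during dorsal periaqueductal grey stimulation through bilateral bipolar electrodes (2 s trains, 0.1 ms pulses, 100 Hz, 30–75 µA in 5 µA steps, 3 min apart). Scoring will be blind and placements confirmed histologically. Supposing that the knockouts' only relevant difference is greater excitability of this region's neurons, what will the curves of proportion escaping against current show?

The obvious reading is that the knockout curve will lie to the left of the wild-type curve. Escape begins when stimulation recruits enough dorsal periaqueductal grey output, and more excitable neurons should reach that level at a lower current. More knockouts should therefore escape at low and intermediate currents, with the curves converging if the highest currents drive escape in nearly every rat.

What could undo this is that 0.1 ms pulses preferentially excite axons, including passing fibres, so the stimulus might bypass the excitability of local cell bodies. For that to erase the difference, escape would have to be driven almost entirely by directly fired axons, with little contribution from synaptic recruitment within the region. That is unlikely here. The stimulated fibres include afferents and local collaterals that synapse on these neurons, and a 2 s train at 100 Hz gives ample opportunity for their inputs to summate. Neurons that fire more for a given input will turn the same train into greater output.

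Electrode position and sensitisation over the ascending series can also move thresholds, but both genotypes receive the same protocol and placements will be checked, so neither should systematically oppose the shift. We will summarise each rat by the lowest current that evokes escape, treating those that never escape as having thresholds above 75 µA, and compare genotypes with the animal as the unit. The curves will be coarse, since each wild-type rat accounts for 20 percentage points and each knockout for about 11, so a small shift may not reach significance.

The obvious reading holds. We expect both curves to rise with current, with the knockout curve rising earlier and reaching 50% escape at a lower current, by an amount that depends on how much more excitable the neurons are.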